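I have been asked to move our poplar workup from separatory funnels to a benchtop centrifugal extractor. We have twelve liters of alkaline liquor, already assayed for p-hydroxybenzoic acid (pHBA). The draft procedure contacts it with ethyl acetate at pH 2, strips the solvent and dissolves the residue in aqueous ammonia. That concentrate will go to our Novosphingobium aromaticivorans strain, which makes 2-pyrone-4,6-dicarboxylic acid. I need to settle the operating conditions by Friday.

Flow rates can wait until I have thought about what enters the solvent. In any contactor, pH 2 lets other acids travel with pHBA, and each will demand ammonia. I could end up with about four ammonium ions per pHBA, inhibiting the cells more than any extra aromatics would help them.

I will set the inlet to pH 5.5 and make two passes with equal volumes of ethyl acetate. Stronger acids should mostly stay ionized in the liquor. Then I need a second operation, repeatedly back-extracting the solvent with plain water until assays show little more pHBA coming out. That water gets concentrated to about 75 mM and neutralized with ammonium hydroxide.

My acceptance test will be R, the moles of ammonium divided by the moles of pHBA, which should be near 1. R times the total pHBA concentration fed, plus ammonium from pH control, should stay below roughly 100 mM. Otherwise I repurify or dilute.

Evidence for this workup is slim, and pH 5.5 is above pHBA's pKa, so I will check recovery on one liter first.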